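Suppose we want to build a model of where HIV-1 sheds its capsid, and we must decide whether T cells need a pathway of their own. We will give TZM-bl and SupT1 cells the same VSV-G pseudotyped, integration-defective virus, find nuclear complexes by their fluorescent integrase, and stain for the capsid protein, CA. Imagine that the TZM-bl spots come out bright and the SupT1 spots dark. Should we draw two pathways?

Those pictures can't justify it, because hidden CA looks just like lost CA. In TZM-bl nuclei, either methanol or the drug PF74 lets antibodies reach it. SupT1 nuclei require the pair. So, once the complexes are nuclear, give the T cells two hours of 15 µM PF74, fix them, and follow with ten minutes of ice-cold methanol. Expect those dark spots to light up. Get the model's positions, capsid integrity and DNA exposure from drug-free cells, since PF74 can change all three. For CA retention, feed it the doubly treated samples.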